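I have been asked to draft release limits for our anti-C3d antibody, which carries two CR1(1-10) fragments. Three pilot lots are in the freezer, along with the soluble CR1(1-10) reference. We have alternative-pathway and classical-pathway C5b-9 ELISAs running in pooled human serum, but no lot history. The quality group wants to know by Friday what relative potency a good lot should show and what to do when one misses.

I need a separate expectation for each pathway. Counting domains predicts twofold throughout, which understates alternative-pathway potency roughly three- to sixfold. Those convertases assemble on clustered C3b, where one bound CR1 unit probably helps its partner bind nearby. Classical convertases, built on C4b, appear to benefit less.

First, I will check the construct map. Attachment at both heavy-chain C-termini works best, while N-terminal fusions are weaker, especially in the classical pathway. My starting limits assume the heavy-chain C-terminal format.

Next, I will titrate each lot beside the monomer on the same plate, capturing both plateaus and treating serum dilution identically. For each pathway, I will calculate R = IC50(monomer) / IC50(fusion) in moles of intact protein. R/2 gives the gain per unit.

I expect an alternative R around 6 to 12 and a classical R around two, so I will propose limits of 4 to 15 and 1 to 3. These are judgments, because the expected range reflects different constructs and assays within one family, not lot variation. Independent runs of verified lots will let me replace them with the mean of log R plus or minus three standard deviations.

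I must read the two results together. An alternative R of 1 to 3 calls for a clipping check even when the classical result passes. Two low ratios suggest overestimated concentration or general inactivation. High ratios send me looking for degraded reference, concentration error or aggregation.

Finally, I will confirm the pattern by hemolysis. A single-CR1 fusion and an untargeted bivalent Fc fusion will help separate valency from targeting, since the mechanism is only inferred. The parent antibody should not inhibit. C3d binding needs its own assay, because a high R does not prove targeting. Any change of regulator, linker, serum species or reference valency means measuring the ratios afresh.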